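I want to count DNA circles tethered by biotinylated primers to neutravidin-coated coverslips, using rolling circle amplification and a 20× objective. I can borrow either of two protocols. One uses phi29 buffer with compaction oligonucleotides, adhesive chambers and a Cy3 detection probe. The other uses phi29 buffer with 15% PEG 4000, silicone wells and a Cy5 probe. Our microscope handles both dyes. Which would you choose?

Either way, you'll be enlarging molecules right next to a coating and then trusting each to show up as a dot. Material that creeps across its support loses contrast and can break into several apparent objects, so I'd choose according to what controls its shape during growth.

For rolling circle products on streptavidin glass, ordinary buffer gives dim, uneven smears, probably because the DNA attaches to the surface instead of coiling. Neutravidin is a different coating, so I can only suspect the same of your coverslips. If it holds, lost products would make your samples look more dilute than they are.

Start with the second protocol. Compaction oligonucleotides sound made for the job, but on streptavidin slides they give far fewer spots than 15% PEG 4000, which delivers about one bright, round spot per captured circle. There is no apparent gain from combining them. Make sure the PEG is present throughout amplification, and on your first coverslips compare 0, 10, 15 and 20% at equal circle input. Keep the concentration that does best on spot number, brightness and roundness together.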